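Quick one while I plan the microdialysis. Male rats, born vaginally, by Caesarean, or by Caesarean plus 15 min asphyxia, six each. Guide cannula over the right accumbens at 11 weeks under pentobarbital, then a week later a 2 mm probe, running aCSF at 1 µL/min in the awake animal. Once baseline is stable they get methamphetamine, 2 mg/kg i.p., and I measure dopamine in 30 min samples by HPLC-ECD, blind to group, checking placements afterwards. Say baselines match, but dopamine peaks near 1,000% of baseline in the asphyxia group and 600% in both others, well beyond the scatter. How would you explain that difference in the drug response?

I'd read that as birth asphyxia producing a lasting increase in methamphetamine-evoked dopamine overflow in the accumbens. The Caesarean-only rats match the vaginally born ones, so surgical delivery alone doesn't explain it. Because baselines match too, the larger percentage reflects more dopamine in the dialysate, with a peak about 1.7 times that of the controls.

I did wonder about the injection itself, since handling and a needle can raise accumbens dopamine, and asphyxiated rats might be more reactive to stress. But that rise is typically a few tens of percent above baseline, roughly, and it is brief enough to be blunted in a 30 min sample. All three groups get the same handling, so only the difference between their stress responses would count, and that would have to supply about 400 percentage points. Even a doubled or tripled injection response would fall far short, so it doesn't alter the interpretation.

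As for mechanism, methamphetamine enters terminals, shifts dopamine from vesicles into the cytosol and drives it out through the dopamine transporter, while also competing with reuptake. A bigger response could therefore come from a larger releasable pool, through greater synthesis or altered VMAT2 storage, or from more transporter-mediated efflux. Either is compatible with a normal baseline, because resting dopamine depends mainly on firing and reuptake and is held steady by autoreceptor feedback, which the drug largely bypasses. Your measurements won't choose between these, but tissue dopamine content and transporter and VMAT2 assays would be the natural next step.

The straightforward reading holds: the asphyxiated animals have normal resting extracellular dopamine and an exaggerated accumbens dopamine response to methamphetamine.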